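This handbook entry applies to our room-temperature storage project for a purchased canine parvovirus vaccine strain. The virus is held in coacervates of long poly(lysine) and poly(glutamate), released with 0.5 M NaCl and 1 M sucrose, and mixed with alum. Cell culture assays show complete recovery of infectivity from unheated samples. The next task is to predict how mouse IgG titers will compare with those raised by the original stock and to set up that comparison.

Plan for lower IgG from the released virus, even without heating. Infectivity shows that the virus can enter cells and replicate, but it predicts antibody responses poorly. Although polycations can be adjuvants, treat the carried-over polypeptides as likely interference. They may cover dominant epitopes or compete for alum, and the release solution may also affect alum.

1. Examine released material under a microscope at injection concentration, because full infectivity can coexist with undissolved coacervate. Measure antigen in both phases, since droplets need not contain virus.

2. Compare antibody binding to released and free virus in solution at equal capsid concentration. Weaker binding suggests masking.

3. Pellet each alum formulation and calculate the adsorbed fraction as 1 − (supernatant antigen / total antigen). Include an alum-free blank, because droplets sediment too. Lower adsorption with polypeptides suggests competition.

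4. Before optimizing storage, run an unheated immunization pilot. This is the decisive step. At matched antigen and alum doses, compare free virus in buffer, free virus in release solution, free virus in release solution with polypeptides, and coacervate-derived virus. Successive comparisons estimate the effects of vehicle, polypeptides, and encapsulation. Include a polypeptide-only control. If possible, repeat without alum, since a persisting deficit argues against alum interference alone.

5. Titrate sera against native virus, because that is what the antibodies must recognize. Report the ratio of geometric mean titers, coacervate over free, with a confidence interval. Claim preservation only if the lower bound exceeds a margin chosen beforehand.

6. If IgG falls, try removing the polypeptides before adding alum, or using shorter or charge-patterned chains that dissociate more readily. These remedies are untested, so judge them by antibody response.

The evidence is confined to one virus and polymer pair and does not separate polymer effects from vehicle effects. It establishes neither a mechanism nor reduced protection. Take the size of any loss from your pilot, and do not assume it applies to other adjuvants or intact depots.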